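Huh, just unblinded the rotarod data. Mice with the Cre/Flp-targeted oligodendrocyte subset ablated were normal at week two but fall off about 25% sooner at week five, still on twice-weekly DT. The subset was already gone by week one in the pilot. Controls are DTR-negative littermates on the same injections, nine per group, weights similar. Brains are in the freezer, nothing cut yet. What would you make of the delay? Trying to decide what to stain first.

The delay is plausible for oligodendrocyte loss, because myelin can outlast its cell by weeks, and deficits in ablation models often lag accordingly. That's my narrow favourite, but continued DT could also be slowly killing cells outside your subset. Cells that have seen only one recombinase may leak a little DTR, even without visible reporter, and DTR-negative controls can't reveal that.

I'd stain first for ASPA or CC1 with your subset reporter, and MBP on adjacent sections. Compare the subset's territory with regions where it's normally absent, including cerebellar white matter, brainstem and corpus callosum. Then read it like this:

- Myelin loss confined to the subset's territory supports delayed demyelination. Add degraded MBP or FluoroMyelin, since ordinary MBP staining also picks up debris.
- Oligodendrocyte loss well beyond what the subset accounts for suggests leaky DTR or secondary damage. Iba1 will help map it, whereas cleaved caspase-3 can miss slow attrition.
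- APP or SMI-32 swellings with fairly intact myelin suggest that axons have lost support. Add calbindin for Purkinje cells, especially if either driver is active in neurons.

Include PDGFRα and Ki67 in the second round, because replacement can disguise cell loss. If your recombinases are constitutive, new cells entering the subset will also be killed, so you may be blocking repair.

The deciding experiment is to stop DT after week one in one group and continue it in another, with Cre-only and Flp-only DTR littermates on the full course, plus the same tamoxifen if you use it. If you can run only one of those controls, choose the broader driver, since it leaves the most cells behind a single stop. A deficit after the short course, with healthy single-driver mice, supports your interpretation. A deficit in single-driver mice points to off-target killing, so shorten or lower the dosing. If only continuously dosed double-driver mice fail, look at blocked replacement.

Before cutting, check whether the brains were fixed, since snap-freezing unfixed tissue usually loses soluble reporter signal. Next time, keep spinal cord and sciatic nerve too, as several oligodendrocyte drivers also hit Schwann cells, and fix some tissue for electron microscopy.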